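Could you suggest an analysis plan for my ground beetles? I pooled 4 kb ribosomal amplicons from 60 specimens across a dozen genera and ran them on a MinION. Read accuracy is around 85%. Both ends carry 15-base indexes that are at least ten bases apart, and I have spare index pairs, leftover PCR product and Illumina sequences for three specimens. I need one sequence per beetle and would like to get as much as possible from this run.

Each read is a noisy copy of one molecule, indexes included. Indels and chance matches in flanking DNA can send it to the wrong beetle despite your spacing. Allowing four edits can mix genera enough to make consensuses roughly ten times less accurate, so accept a smaller yield.

1. Demand both indexes within two edits, with a separate primer tolerance.
2. Filter on length and quality. Aim for 100 or more reads per beetle, with 30 as the floor.
3. Below that floor, try three edits. If you are still short, rerun your leftover product. Do not go to four.
4. Cluster each beetle's reads. Other pooled beetles suggest crossover, whereas mites and prey can persist at any setting.
5. Draft and polish the consensuses.
6. If your three Illumina specimens are well covered, subsample them repeatedly at several depths. Sequence more if error is still dropping at your typical depth.

These cutoffs are not widely tested. Try several and stay below any jump in the share of reads landing in your spare pairs.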